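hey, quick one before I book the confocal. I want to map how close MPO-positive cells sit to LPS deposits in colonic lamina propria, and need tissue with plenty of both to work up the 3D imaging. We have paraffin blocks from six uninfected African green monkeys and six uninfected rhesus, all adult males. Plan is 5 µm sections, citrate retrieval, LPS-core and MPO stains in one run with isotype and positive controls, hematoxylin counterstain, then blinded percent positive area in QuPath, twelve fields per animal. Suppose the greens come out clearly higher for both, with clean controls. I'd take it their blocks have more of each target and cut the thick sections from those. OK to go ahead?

The two sets of blocks could differ in more than target abundance. Fixation time, block age and handling may track with species and affect retrieval, and staining in one run wouldn't remove that. The MPO antibody could also recognize one species' protein better. That wouldn't explain the LPS result, since the target is bacterial, although different gut communities could carry cores that the antibody detects unequally. So higher positive area would strictly mean more detectable target in these blocks.

Those issues would matter if you were claiming that greens have leakier or more inflamed colons. You're choosing material for an imaging workup, though, and detectable target is what you need. Whether the greens win through abundance, preservation or antibody fit, the advantage should carry over to thicker sections from the same blocks with the same antibodies and retrieval.

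False signal would be more damaging. Endogenous peroxidase, pigment or nonspecific antibody binding could raise both readings together, but should also appear in the isotype controls, which you're supposing are clean. Luminal bacteria could inflate LPS area, but they wouldn't readily explain the MPO increase, and the counterstain lets you distinguish lumen from lamina propria. Uninfected animals might have little tissue LPS overall, yet you'll have seen how much there is before cutting. Antibody penetration and autofluorescence in thick paraffin sections are part of the workup in either species and give no reason to prefer the rhesus.

Yes, go ahead and cut from the greens if they come out clearly higher. I'm fairly confident in that choice, because the main remaining risk is misattributing why they stain more, and that wouldn't change which blocks are most useful for developing the imaging.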